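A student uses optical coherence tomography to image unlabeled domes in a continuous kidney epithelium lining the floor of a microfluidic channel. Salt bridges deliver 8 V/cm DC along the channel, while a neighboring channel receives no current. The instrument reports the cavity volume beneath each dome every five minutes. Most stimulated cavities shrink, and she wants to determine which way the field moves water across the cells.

**1. Most people would first subtract the control trend and call the remaining loss outward transport. Why is that unsafe?**

The field also makes the sheet crawl. This electrotaxis probably breaks the seal at dome rims, letting cavities drain even while transport runs inward. Every imaging instrument records that loss, and an unpowered channel cannot correct for it.

**2. How should she change the experiment?**

She should titrate the PI3K inhibitor LY294002 on flat sheets until movement along the field stops. About 25 µM is a starting point, while twice that can reverse migration. She should remove drug-absorbing silicone stencils, preincubate for an hour and maintain the dose during perfusion. Field and sham channels are each needed with and without drug.

**3. Which cavities reveal the transport direction?**

Only those with stationary surroundings do. She should track nearby cells, set a speed cutoff from shams while blind to volume, and compare qualifying domes with treated shams after baseline normalization. Inflation is expected. Because the inhibitor might alter transport, she should claim only a direction.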